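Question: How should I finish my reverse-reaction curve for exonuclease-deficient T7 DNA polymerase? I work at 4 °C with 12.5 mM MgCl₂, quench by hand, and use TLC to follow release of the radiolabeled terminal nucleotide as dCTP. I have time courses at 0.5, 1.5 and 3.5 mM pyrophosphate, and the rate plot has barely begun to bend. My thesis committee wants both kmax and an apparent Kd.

Best answer: Most people would stop near 5 mM, where magnesium pyrophosphate becomes insoluble, and extrapolate. That leaves both constants poorly defined. Solid needs roughly half a minute to appear, so you can outrun it. Premix pyrophosphate with enzyme and DNA, start with magnesium, and go up to 12 mM, quenching within 20 seconds. Watch a blank for earlier clouding.

Then fit k = kmax[PPi]/(Kd,app + [PPi]) without any metal-occupancy factor. Your curve can remain hyperbolic with pyrophosphate almost matching total magnesium, probably because slow nucleotide release hides moderate slowing of the chemistry.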